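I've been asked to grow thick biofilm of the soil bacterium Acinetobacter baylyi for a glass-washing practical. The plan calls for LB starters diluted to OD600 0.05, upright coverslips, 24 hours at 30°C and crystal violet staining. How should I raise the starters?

Everything is fixed except the period before the test, and living material often stays as that period left it. Rat visceral fat from fasted donors, for instance, fails to show a hormone response seen with fed donors, despite identical culture, probably because a signalling protein has dwindled. My starter is the donor, and the wrong regime might leave students little to wash off.

In the related A. baumannii, static starters give much more biofilm on glass than shaken ones at equal OD, probably through quorum sensing. For A. baylyi, that is only a suspicion. I'll grow three starters still and three shaken, all for 24 hours, dilute each to 0.05, and compare blank-corrected staining the next day. If the still ones win, I'll grow the class's starters without shaking.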